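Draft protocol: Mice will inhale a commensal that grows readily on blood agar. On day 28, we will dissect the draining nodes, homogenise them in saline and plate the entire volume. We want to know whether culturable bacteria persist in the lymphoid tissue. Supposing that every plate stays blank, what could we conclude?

Comments: Rare cells might be missed in an aliquot, but you are plating everything.

You are also judging an interior from a whole sample, which invites confusion with its neighbours, much as protein on one membrane pit can appear to belong to the next in a micrograph. Bacteria on a node's capsule or attached vessels can supply hundreds of colonies, so positive plates need compartment counts in stained sections to establish entry.

That error, however, only adds colonies. Bacteria may well lodge outside these nodes, but they cannot make a plate blank. A negative for the whole sample covers its interior too, so proceed as drafted.

1. Homogenise the complete nodes.
2. Plate all the material and incubate as usual.
3. If nothing grows, report no culturable bacteria detected in the nodes, including their lymphoid tissue, on day 28.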